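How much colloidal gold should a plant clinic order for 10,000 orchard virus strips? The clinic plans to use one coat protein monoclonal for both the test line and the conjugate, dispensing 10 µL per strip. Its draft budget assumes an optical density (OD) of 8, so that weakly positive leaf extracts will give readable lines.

Signal requires antigen bound by both antibodies, so it needn't rise with gold. Single-clone lumpy skin disease virus strips fade with added conjugate or coating, although findings vary between labs. The dose must therefore be measured before it is budgeted.

Cross OD 0.5–8 with 0.5–2 times the minimum salt-stable loading, always at 10 µL, using weak positives and blanks. Prefer a distinct-epitope pair, likewise titrated, if its blanks are clean.

Since 10,000 strips take 100 mL, order 100 mL of OD 1 gold multiplied by the best clean OD, plus losses.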